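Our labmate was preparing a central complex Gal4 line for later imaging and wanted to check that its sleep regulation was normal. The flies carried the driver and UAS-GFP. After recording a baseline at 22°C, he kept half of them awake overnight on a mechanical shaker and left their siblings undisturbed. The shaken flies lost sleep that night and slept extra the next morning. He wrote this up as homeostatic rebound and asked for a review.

A hasty review would wrongly reject the word "rebound" and demand tsh-Gal80 crosses, simply because a brain driver appears beside two opposite changes in sleep. Those crosses matter when the driver is used to activate neurons. Labelled brain cells may then cause the first change while labelled ventral nerve cord cells cause the second, giving a false impression of homeostasis.

In these flies, Gal4 drives only GFP, and the shaker caused the sleep loss. No labelled population was selectively activated, so repressing Gal4 in the cord would merely remove fluorescence there.

The ordinary deprivation analysis is appropriate. He should confirm that shaking removed most of the night's sleep, subtract each fly's baseline sleep from its recovery sleep over the same clock hours, and subtract the corresponding change in the undisturbed siblings. He should report that difference with a confidence interval and check that the flies move normally when awake, since injury can resemble sleep. With those routine checks satisfied, his reading of homeostatic rebound stands.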